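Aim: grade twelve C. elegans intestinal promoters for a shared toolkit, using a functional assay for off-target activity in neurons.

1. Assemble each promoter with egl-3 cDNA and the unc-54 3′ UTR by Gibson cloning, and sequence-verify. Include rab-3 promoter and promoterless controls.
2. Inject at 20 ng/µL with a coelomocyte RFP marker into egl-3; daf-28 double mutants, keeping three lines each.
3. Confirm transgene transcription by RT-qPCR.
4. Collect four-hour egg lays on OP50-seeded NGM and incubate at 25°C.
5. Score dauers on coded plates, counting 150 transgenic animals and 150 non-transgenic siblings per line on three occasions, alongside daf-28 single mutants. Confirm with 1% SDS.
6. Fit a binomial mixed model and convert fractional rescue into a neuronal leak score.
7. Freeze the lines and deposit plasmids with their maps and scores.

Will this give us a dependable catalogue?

The leak score assumes that EGL-3 can prevent dauer formation only when it is made in neurons. Yet even a perfectly specific promoter will deliver this convertase into the secretory pathway of intestinal cells, which make insulin-like peptide precursors of their own. If EGL-3 matures and cleaves suitable precursors there, the products enter the body cavity and can reach DAF-2 receptors regardless of their source. A strong, clean intestinal promoter could therefore rescue and be labelled leaky, although results on intestinal rescue by convertases differ between labs and phenotypes. Conversely, leakage into neurons lacking the relevant peptides could go undetected. The rab-3 control shows that neuronal expression is sufficient, and the promoterless control measures backbone activity, but neither tests intestinal rescue. Whole-animal RT-qPCR cannot locate the transcript.

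The larva's history also matters. Dauer arrest driven by daf-28 mutation can be transient, and these animals remain on food. Depending on the alleles, a partly rescued larva could enter dauer, resume feeding and be SDS-sensitive by the time it is counted. The four-hour lay aligns starting ages, but no scoring time is given, so recovery could be mistaken for never having arrested.

Other worries are adequately covered. Array dosage and mosaicism vary, but three lines per construct will reveal much of that variation. Non-transgenic siblings share the same temperature, food and pheromone exposure, and the coelomocyte marker is also present in the promoterless control. None of these safeguards, however, identifies the tissue responsible for rescue.

As written, the catalogue runs a substantial risk of reporting intestinal strength as neuronal leak. Intestinal rescue is plausible rather than certain, but the controls clearly cannot exclude it. Two changes are warranted. First, add an SL2-linked nuclear fluorescent reporter to each construct and base the leak grade on its overlap with a neuronal marker, treating rescue as supporting evidence. Second, score dauers at a fixed early time, roughly 48 hours after laying, before recovery can appreciably inflate the apparent rescue.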